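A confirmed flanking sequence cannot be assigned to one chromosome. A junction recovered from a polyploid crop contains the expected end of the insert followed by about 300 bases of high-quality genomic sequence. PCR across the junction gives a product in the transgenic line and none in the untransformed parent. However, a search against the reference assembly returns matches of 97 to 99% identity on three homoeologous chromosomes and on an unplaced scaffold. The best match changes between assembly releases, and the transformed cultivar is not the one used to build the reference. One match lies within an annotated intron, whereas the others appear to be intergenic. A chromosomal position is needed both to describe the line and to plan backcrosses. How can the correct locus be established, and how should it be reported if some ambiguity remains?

Extend the flank until it includes variants that distinguish the homoeologues, then confirm the position genetically. Over 300 bases, cultivar differences can outweigh subgenome differences, so the top hit is unreliable.

Recover several kilobases on both sides by further walking or long-read sequencing, and compare diagnostic variants across all candidates, ideally also sequenced from the untransformed parent. Check the assignment by pairing homoeologue-specific primers with an insert primer. Then score the junction alongside polymorphic markers near each candidate in about 100 segregating progeny. Backcrossing can begin now, selecting with the junction PCR.

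If ambiguity remains, report the homoeologous group, with each candidate's coordinates, identity and assembly version, and deposit the flank. Note that the scaffold may duplicate a chromosomal candidate, and describe the intronic insertion as possible but unconfirmed.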